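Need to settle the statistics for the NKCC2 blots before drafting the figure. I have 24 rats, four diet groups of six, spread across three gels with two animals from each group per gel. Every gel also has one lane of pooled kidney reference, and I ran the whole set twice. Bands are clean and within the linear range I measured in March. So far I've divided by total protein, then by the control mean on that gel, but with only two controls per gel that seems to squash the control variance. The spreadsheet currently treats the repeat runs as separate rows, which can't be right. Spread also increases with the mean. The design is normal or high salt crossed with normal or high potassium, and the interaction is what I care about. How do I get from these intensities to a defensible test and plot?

Analyze log intensities with one value per rat and gel as a blocking factor.

- Divide each band by total protein and take log2, which handles the growing spread.
- Drop the division by controls. Your balanced design estimates gel effects from all eight rats, so the pooled lane is only needed for quality control.
- Average each rat's two log values, giving 24 rows.
- Fit `y ~ salt * potassium + gel`, with gel as a three-level factor, leaving 18 residual degrees of freedom.

That assumes the same rats shared a gel in both runs. If you reshuffled them, keep all 48 rows and fit `y ~ salt * potassium + gel + (1 | rat)` with six gel levels.

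Report the interaction's P value, back-transformed estimate and 95% confidence interval. With 0/1 coding, this is a ratio of fold changes: the salt effect on high potassium divided by that on normal potassium. Six per group gives limited power for interactions, so a nonsignificant result won't establish independence.

For the figure, subtract the fitted gel effects, back-transform and scale to the geometric mean of all six controls, which preserves their scatter. Plot every rat on a log axis with geometric means and confidence intervals, salt along the bottom and potassium by color. Join the means, and the interaction appears as nonparallel lines.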